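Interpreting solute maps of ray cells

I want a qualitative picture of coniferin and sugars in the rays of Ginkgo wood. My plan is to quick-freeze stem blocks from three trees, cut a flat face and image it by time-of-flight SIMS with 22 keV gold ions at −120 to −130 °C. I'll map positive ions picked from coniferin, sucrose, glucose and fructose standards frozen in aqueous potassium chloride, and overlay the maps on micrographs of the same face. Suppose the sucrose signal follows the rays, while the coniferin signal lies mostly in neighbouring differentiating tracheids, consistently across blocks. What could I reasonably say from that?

My first question is what the potassium chloride does besides providing a background for the standards. It steers sugars towards potassium adducts, so could tissue produce different ions altogether? Potassium is also the dominant soluble cation in living plant cells, and the surrounding matrix is ice in both cases. Other constituents will alter yields and add some sodium adducts, but invalidating the markers would take a wholesale change in ion chemistry, which is unlikely. Potassium-rich rays might look somewhat brighter, although a general enhancement would not give the two compounds opposite patterns.

Next I consider the gold beam, which fragments molecules as well as releasing them. Coniferin and sucrose share a nominal potassium adduct at m/z 381, sucrose can yield hexose-like fragments, and lignin can contribute to coniferin's aromatic fragment at m/z 180. The standards let me sort out the solute overlaps. A ray signal at 381 with little 180 points to disaccharide, while 180 in tracheid lumina that fades in mature, heavily lignified wood points to coniferin. Glucose and fructose remain indistinguishable.

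Then there are the freezing, the blade and the cold surface. Freezing can segregate solutes within cells, cutting can smear them, and frost can mask them. To create this result, though, they would have to sort two soluble compounds into different cell types in every block. Smearing would follow the cutting direction, and frost would dim both signals, so neither fits a pattern that tracks the anatomy.

I would accept the qualitative reading. At the time of sampling, disaccharide, most plausibly sucrose, is concentrated in the rays, while detectable coniferin lies mainly in differentiating tracheids. That fits rays storing and transporting sugar and tracheids holding a lignin precursor. I would stop short of claiming that rays contain no coniferin, converting brightness into concentration, or inferring where coniferin is made or how it moves.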